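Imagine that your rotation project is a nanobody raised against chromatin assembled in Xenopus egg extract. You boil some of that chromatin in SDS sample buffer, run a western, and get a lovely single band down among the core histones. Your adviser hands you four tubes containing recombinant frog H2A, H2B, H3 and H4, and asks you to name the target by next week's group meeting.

Most of you would put each tube in its own lane. Now suppose all four came up blank. You might blame a missing modification and lose months. But histones travel close together, and as SDS leaves the membrane, partners can apparently find each other again. A nanobody that recognizes only the H2A–H2B dimer can therefore give a band from a boiled sample.

So add three lanes to that very first gel: H2A with H2B, H3 with H4, and all four. Make the mixtures equimolar, with roughly 0.5–1 µg per histone, the same as in the single lanes. Include your chromatin, and leave the running and transfer conditions alone.

If a pair lights up while its members stay dark, test that twice more. Blot one member, overlay it with soluble partner or buffer, wash, and probe. Only the partner should restore signal. Then compare subunits with assembled complexes by ELISA.

We know this from just one nanobody, so I can't tell you how often it happens. Checking yours starts with three extra wells.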